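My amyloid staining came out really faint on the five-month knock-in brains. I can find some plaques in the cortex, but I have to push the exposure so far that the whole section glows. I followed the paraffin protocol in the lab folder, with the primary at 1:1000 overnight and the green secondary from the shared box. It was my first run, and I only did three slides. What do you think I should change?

My best bet is too little antigen retrieval. Aβ in paraffin sections usually needs formic acid, so check whether the lab protocol includes it. The glow is probably just autofluorescence brought up by the long exposure.

I'd make these changes, in order of priority:

- After dewaxing and rehydrating, treat with 70 to 90% formic acid for five minutes in the fume hood, then wash well. Use charged, well-dried slides so that the sections stay on.
- Try a fresh secondary at 1:500, matched to your primary's host, since shared tubes can deteriorate. Far-red is best because brain autofluorescence is much lower there.
- Compare the primary at 1:250 and 1:1000, as the written dilution may have been worked out for DAB, which is more sensitive.

For the next run, use neighbouring sections to test both dilutions with and without formic acid, all with the new secondary. Add a no-primary control and a known plaque-rich section, and image everything at the same exposure. If the positive control is also faint, try adding 20 minutes of hot pH 6 citrate before the acid, then another antibody.

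Check which line you have, too. NL-G-F mice should have plenty of plaques at five months, whereas NL-F mice have few or none. If you have NL-G-F, avoid 4G8, whose epitope spans the Arctic mutation.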